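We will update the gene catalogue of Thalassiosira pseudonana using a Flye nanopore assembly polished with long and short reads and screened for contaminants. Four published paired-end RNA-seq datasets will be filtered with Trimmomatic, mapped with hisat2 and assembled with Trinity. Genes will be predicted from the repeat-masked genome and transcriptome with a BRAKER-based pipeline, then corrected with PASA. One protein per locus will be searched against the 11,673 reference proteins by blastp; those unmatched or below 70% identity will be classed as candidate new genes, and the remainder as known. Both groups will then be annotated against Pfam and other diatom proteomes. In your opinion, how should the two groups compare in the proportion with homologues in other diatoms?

The comparison depends on what the original annotation was likely to miss. Gene finding works best on long, well-expressed genes with recognisable relatives, so the reference should already contain most of the conserved core. The remainder should be enriched for short, rapidly evolving or lineage-restricted genes, alongside ordinary genes lost through assembly gaps or poor models.

One concern is that the candidates could be mostly software artefacts. These predictors were developed largely on animals, plants and fungi, and rely on conventional splice signals, learnable coding composition and adequate repeat masking. T. pseudonana broadly meets those requirements, with a standard genetic code and mostly short, canonical introns. BRAKER also trains on the organism's own data. Closely spaced genes can produce fused Trinity transcripts, and some false models will survive, but for artefacts to dominate, prediction would have to fail extensively despite polishing, masking, contaminant screening and four RNA-seq datasets. That is unlikely. A minority of false models would lower the candidates' homologue frequency somewhat without changing the direction of the comparison.

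A second concern works the other way. The 70% identity rule admits divergent paralogues and some corrected versions of old models, which will often match other diatoms, as may unmasked transposon proteins. These could narrow the gap appreciably. To reverse it, however, they would have to outweigh the short and lineage-restricted candidates enough to overtake a group containing nearly all the conserved housekeeping genes. Reporting unmatched candidates separately from those with weaker reference matches would show their contribution.

The known genes should therefore have the higher proportion of diatom homologues, probably a large majority. The candidates should show a lower but still substantial proportion, especially if close Thalassiosirales relatives are included, and fewer Pfam assignments. Candidates with both transcript support and non-transposon homologues will be convincing additions, while lacking a homologue will not by itself make a model spurious.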